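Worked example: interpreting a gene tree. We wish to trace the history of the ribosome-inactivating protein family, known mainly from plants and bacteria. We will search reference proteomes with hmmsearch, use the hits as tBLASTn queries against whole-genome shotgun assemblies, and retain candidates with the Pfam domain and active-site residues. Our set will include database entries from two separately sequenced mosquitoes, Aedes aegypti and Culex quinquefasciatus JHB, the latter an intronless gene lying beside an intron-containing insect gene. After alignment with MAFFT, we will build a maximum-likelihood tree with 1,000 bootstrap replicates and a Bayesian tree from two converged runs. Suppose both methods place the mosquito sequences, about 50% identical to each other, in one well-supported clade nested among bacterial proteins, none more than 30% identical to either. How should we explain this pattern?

Reading horizontal transfer from a tree assumes that each sequence belongs to the organism on its label. That is fairly safe for pure cultures, but mosquito assemblies come from animals carrying gut bacteria and symbionts, so I first consider contamination. Being intronless does not help the Culex gene's case, but its intron-containing insect neighbour does. Contamination would require a misassembly there, plus a separate project picking up a sister sequence from this patchily distributed family. That seems much less likely than a resident gene, and 50% identity is plausible for a fast-evolving protein in these long-separated genera.

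Tree methods also work best on confidently aligned sequences evolving in broadly similar ways. At 30% identity or less, I worry about saturation and long-branch attraction, which could mislead both methods together. Still, the domain and catalytic residues support homology, and the mosquito proteins are much closer to each other than to any bacterial one. I would trust their pairing more than their exact bacterial sister group.

Could the gene instead be an ancient animal inheritance? That would require losses across numerous animal lineages as well as a misleading placement among bacteria, whereas one acquisition explains both the distribution and the tree.

My preferred explanation is a single old horizontal transfer, probably from a bacterium, into a common ancestor of Aedes and Culex, followed by vertical inheritance and divergence. The distant bacterial matches do not identify the donor. Shared flanking genes and orthologues in related mosquitoes would strengthen the case and help date the event.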